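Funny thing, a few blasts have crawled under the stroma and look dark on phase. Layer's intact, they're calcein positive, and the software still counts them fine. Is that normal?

Yes, that's normal. Leukemic blasts often crawl beneath marrow stromal cells, a behavior called pseudoemperipolesis. They flatten in the narrow space and lose the bright halo that rounded cells have, so they look dark on phase. When they gather in groups, you'll see them described as cobblestone areas.

It reflects the homing and adhesion they use in the marrow, involving CXCL12/CXCR4 signaling and integrins such as VLA-4. The amount varies between samples and often increases over a few days. With an intact layer, calcein-positive cells and accurate counts, there's nothing to fix, so carry on as you are.

It only matters in a couple of situations:

- If you harvest for flow cytometry or replating, rinsing will leave the buried blasts behind. Collect the floating cells, detach the whole layer with Accutase or TrypLE, and pool the two. You can then separate blasts from stroma using CD45 with a suitable blast marker, such as CD19 for B-ALL or CD33 for AML, since CD45 alone can be dim.
- If you're testing drugs, cells under the stroma can be better protected than those on top. Keep them in your live count, because that protection is part of what the coculture is meant to capture, and keep the time between seeding and dosing consistent so that each plate has the same chance to settle in.

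Save a matched phase and calcein image while you have a good example. It's handy for showing anyone who scores the plates by eye that those dark cells belong in the count.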